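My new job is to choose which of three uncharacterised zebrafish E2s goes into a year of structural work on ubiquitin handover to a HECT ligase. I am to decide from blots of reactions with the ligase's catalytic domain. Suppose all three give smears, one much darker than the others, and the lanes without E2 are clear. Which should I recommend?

Most people would pick the darkest smear. But a truncated HECT ligase can smear with a variant that carries no ubiquitin, despite a clear blank. That rests on thin evidence from a human ligase with protozoan partners, yet I could be risking a year on a handover that never happens. I'll incubate each candidate with just E1, ubiquitin and ATP, looking for an adduct lost on reduction. Then I'll repeat the blots, adding folded, separately purified catalytic cysteine-to-alanine mutants at matched concentrations. I'll recommend only a candidate that charges and makes product while its mutant makes none.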